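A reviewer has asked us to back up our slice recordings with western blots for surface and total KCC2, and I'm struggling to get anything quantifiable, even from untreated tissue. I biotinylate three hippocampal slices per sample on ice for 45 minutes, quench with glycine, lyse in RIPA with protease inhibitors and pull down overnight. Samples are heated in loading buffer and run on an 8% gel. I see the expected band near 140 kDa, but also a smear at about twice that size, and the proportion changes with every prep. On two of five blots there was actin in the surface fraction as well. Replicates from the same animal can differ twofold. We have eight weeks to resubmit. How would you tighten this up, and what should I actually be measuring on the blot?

The smear is most likely KCC2 dimers and aggregates, which resist SDS and increase with heating. The actin is a separate problem, pointing to biotin entering damaged cells or inadequate bead washing. I'd work in this order.

1. Change the heating. Split one lysate and compare 30 minutes at room temperature, 30 minutes at 37°C and your current treatment, all with 2% SDS and fresh 100 mM DTT. I'd expect 37°C to work well. Use cleavable sulfo-NHS-SS-biotin so that DTT elutes the protein without boiling, and avoid freeze-thaw cycles.
2. Protect the slices. Allow at least an hour of recovery, label at 0.5 to 1 mg/ml in ice-cold, oxygenated ACSF, and quench and wash thoroughly before lysis.
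3. Standardize the pull-down. Clear lysates at about 16,000 g for 15 minutes, then add equal protein to each tube, starting with 100 to 200 µg per 50 µl of NeutrAvidin slurry. Bind for two hours at 4°C and wash four times, once with 500 mM NaCl. A second pull-down from the supernatant will reveal incomplete capture.
4. Include a no-biotin control. Actin there means nonspecific binding, whereas actin only in labelled samples suggests damaged cells or proteins carried along with surface complexes.
5. Reduce the remaining scatter. Balance dorsal and ventral slices across samples, and run a dilution series to find the linear detection range.

Measure the monomer plus the higher molecular weight signal, using identical boxes and background subtraction in every lane. Report total KCC2 against a total protein stain, and surface KCC2 relative to its own input on the same gel. Don't interpret the dimer fraction biologically. Set an actin exclusion threshold beforehand, and treat the animal as your n.

Allow two weeks to get duplicates within about 20%, four for experiments and two for writing. If the surface fraction is still unreliable by week three, submit total KCC2 blots with membrane-associated immunostaining, explaining that this is less direct evidence.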